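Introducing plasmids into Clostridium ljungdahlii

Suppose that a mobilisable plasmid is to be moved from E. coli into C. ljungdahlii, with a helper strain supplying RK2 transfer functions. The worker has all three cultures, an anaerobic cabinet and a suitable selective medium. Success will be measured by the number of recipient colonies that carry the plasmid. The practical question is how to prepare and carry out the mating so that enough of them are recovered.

Pour the mating plates about two weeks in advance, and spread only about 100 µL of concentrated cells on each. In these matings, fresh agar and a large volume each reduce the transconjugant yield from a fixed number of cells. The customary plate made a day or two earlier therefore sacrifices colonies even when the suspension is concentrated. Broth is no substitute, because mating in liquid fails.

The agar should be rich and free of antibiotics, and it must be well dried and anaerobic before use. Where waiting is impossible, keeping fresh plates unsealed and inverted at 37 °C for one to two days appears to help, although this is not established as equivalent to ageing.

Cultures should be ample, since a typical yield is a few transconjugants per million recipients and a small mating may produce none. One working protocol uses 40 mL of C. ljungdahlii at OD600 0.2–0.3, together with 40 mL of donor and 10 mL of helper, both at OD600 0.2–0.5.

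Wash the two E. coli cultures so that they carry over neither antibiotics nor oxygen, and take them up in 100–200 µL of anaerobic medium. Centrifuge the recipient and resuspend the pellet in the liquid that remains after decanting. Combine the cells and distribute the mixture at about 100 µL per plate. Incubate anaerobically for 12–20 hours at 37 °C, allowing the spread to dry completely.

Collect the cells for selection. Newly formed transconjugants can grow poorly on top of agar, and a practical way to recover them is to embed the harvest in selective medium with 1.5% low-melting-point agarose at about 37 °C. Count the colonies that develop under anaerobic incubation.

An existing protocol that supplies enough colonies can be left alone. When setting up a new one, adopt aged plates and the small volume from the outset.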